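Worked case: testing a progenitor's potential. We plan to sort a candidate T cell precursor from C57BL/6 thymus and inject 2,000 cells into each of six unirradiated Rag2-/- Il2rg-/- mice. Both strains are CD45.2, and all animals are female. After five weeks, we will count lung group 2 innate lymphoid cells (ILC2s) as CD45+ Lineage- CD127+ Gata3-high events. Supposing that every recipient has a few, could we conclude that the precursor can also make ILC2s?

The argument assigns cells to the graft solely because the recipient is supposed to have none. Whenever origin is inferred in this way, anything already present that meets the definition is counted as new. The smaller the true output, the larger the share that such a background can explain.

Here the recipient may not be empty. Rag2-/- Il2rg-/- lungs can retain a few immature Lineage- CD127+ cells, some of them Gata3-high, and CD45 cannot separate them from this graft. A precursor restricted to making T cells could therefore be credited with a second fate. Agreement among six mice would not help, since all six could have the same background.

The proposed result alone would thus not prove that the donor made ILC2s. Some laboratories detect these host cells and others do not, so measure them in your own colony. Stain untransplanted littermates and recipients of wild-type marrow alongside the test mice. Gate Lineage- CD127+ Gata3-high RORγt- cells, and then require ST2 and CD25, which the residual host cells lack. This final gate should be essentially empty without a graft and clearly populated after wild-type marrow. Compare absolute counts as well as frequencies, and credit the precursor with ILC2 potential if its ST2+ CD25+ cells clearly exceed background. Gata3-high cells without those markers remain inconclusive until a donor label or genotyping establishes their origin.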